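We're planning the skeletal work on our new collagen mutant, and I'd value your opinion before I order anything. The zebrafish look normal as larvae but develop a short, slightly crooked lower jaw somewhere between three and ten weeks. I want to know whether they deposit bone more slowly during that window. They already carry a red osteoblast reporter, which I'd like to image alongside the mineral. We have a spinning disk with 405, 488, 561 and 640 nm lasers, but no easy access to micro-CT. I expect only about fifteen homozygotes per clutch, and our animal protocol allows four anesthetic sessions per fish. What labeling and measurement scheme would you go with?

I'd use repeated calcein pulses and measure the distance between labels. Calcein suits your 488 nm laser and leaves 561 nm for the reporter, which alizarin red would overlap.

- Label at weeks 3, 5, 7 and 9 in pH-neutral calcein, starting with 0.2% for ten minutes, then rinse well. This needs no anesthesia.
- Image at weeks 4, 6 and 8, keeping one session spare, and finish with dissected jaws after euthanasia at week 10. Fin clip during the first session.
- Take ventral z-stacks, and divide label spacing at fixed dentary landmarks by the days elapsed. Also record jaw length, left-right asymmetry and osteoblast coverage.
- Check orthogonal views and mask the skin before projecting. From about week 4, the lower jaw carries breeding tubercles, superficial hollow cones whose dead keratin caps take up calcein and are periodically shed. They can pass for bone label, so choose landmarks away from them.
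- Aim for 12 to 15 fish per genotype in total, drawn from at least two clutches, with wild-type siblings at matched density. Score blind, track individuals, and adjust for standard length, since a poor jaw can slow feeding and growth.

Pilot the spacing on a few wild types first. If the lines merge, lengthen the interval or use undecalcified cryosections, as decalcification removes the label. If you need distinguishable pulses, alizarin red works as a second color in reporter-negative siblings. Calcein blue is less attractive because 405 nm excites it poorly.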